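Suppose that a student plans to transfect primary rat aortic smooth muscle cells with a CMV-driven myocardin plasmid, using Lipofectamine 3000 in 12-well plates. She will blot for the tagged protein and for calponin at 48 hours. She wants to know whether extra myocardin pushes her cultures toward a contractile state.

A hasty blot could suggest that myocardin does nothing when too little was expressed.

**What raises expression?** Either MRT67307 or BX795, at 2–5 µM, does so in rat aortic smooth muscle cells.

**How should she transfect?** She should seed 15,000 cells/cm², add the drug just before complexes carrying 0.2–0.4 µg DNA per well, and leave both overnight.

**When should the drug come off?** In human aortic endothelial cells, brief exposure fails, so she should start by maintaining it until about 24 hours, treating empty-vector wells identically, and then blot at 48.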